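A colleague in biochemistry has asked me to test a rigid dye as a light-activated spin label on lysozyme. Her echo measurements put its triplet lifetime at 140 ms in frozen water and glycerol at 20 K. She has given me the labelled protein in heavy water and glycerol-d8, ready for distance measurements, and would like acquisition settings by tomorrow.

I shouldn't just copy her lifetime. With decay at only 7 s⁻¹, losing a solvent contribution near 1 s⁻¹ would matter, and that requires no isotope exchange on the dye itself. I'll budget generously for 200 ms, although evidence is sparse and a protein-bound label may respond less. Starting at 0.5 Hz, I'll trace the echo beyond one second and take τ from the absorptive tail, checking that polarization relaxes much earlier. Her flashes should then be at least 4.6τ apart for 99% recovery. Doubling that gap should change neither τ nor the signal per shot.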